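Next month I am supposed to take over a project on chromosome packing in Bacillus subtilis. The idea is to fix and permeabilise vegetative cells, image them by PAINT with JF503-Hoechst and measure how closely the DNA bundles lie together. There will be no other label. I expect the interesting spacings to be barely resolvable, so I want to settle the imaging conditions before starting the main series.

Buffer is my first decision. PBS would work, but accepting it out of habit might waste precision. In fixed E. coli, this probe is brighter in Tris with cysteamine (MEA), with roughly a third less localisation uncertainty and similar binding times. My organism is different, so I need to check before relying on that.

I'll begin with 45–60 minutes in 0.5% Triton X-100, wash, and confirm that the probe reaches the DNA in these cells. Alongside PBS, I'll prepare a fresh solution of 100 mM Tris, 100 mM MEA and 10 mM NaCl, correcting the pH to 8.0 after adding the thiol. It needs no oxygen scavenger.

Next I'll find a probe concentration, starting at the bottom of the 400–800 pM range and stopping short of overlapping spots. For each movie I'll take 10,000–15,000 frames at 20–30 ms, with highly inclined illumination at 1–5 kW/cm².

The important part is to image the same fixed cells in both buffers, with identical probe concentration and microscope settings. I'll wash at least three times between buffers and vary which comes first, so that sample deterioration cannot pass for a buffer effect.

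I'll compare photons per frame, nearest-neighbour precision and event durations. Precision must be calculated before merging, since that estimate uses repeat sightings in adjacent frames. Afterwards I can merge consecutive localisations to build the pictures.

Any improvement will belong to the mixture as a whole. To attribute it to MEA, I would also need MEA-free Tris matched for pH and salt, but choosing a buffer doesn't require that. Nor do I have a photoactivatable protein to protect from thiols. I'll book the comparison first, and adopt Tris/MEA for the series if it gives brighter, better-localised events of similar duration.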